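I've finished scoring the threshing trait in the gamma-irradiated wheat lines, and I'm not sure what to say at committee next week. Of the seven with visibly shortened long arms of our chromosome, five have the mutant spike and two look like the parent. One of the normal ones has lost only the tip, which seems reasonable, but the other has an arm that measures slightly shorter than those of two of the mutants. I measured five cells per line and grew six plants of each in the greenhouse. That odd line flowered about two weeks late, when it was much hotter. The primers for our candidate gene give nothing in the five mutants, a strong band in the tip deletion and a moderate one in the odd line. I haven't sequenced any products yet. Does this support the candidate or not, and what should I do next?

Yes, it supports the candidate, provisionally. All five mutants lack the band and both normal lines have it. Only arm length disagrees, and that is your weakest measurement, since a small difference across five cells can easily come from condensation. Gamma rays also cause interstitial deletions and translocations, so a shorter arm can still carry the gene on a distal fragment too small to see.

The moderate band is what needs checking. It could reflect template quality or a single remaining copy. Less likely, given the five blank mutants, it comes from a homoeologue or contamination, and the gene is really gone. That would count against the candidate, unless heat masked the phenotype.

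Before committee, repeat the PCR on fresh DNA from individual plants, with an internal control, the parent and the relevant nullisomic-tetrasomic. Sequence the odd line's and parent's products, and check the bases that distinguish the homoeologues.

Afterwards, run markers along the arm in all seven lines, including several near the candidate, to map what each has lost. Use these to order the breakpoints before defining an interval. If the losses form a nested series, the lengths simply misranked the lines. If the odd line lacks proximal markers but keeps a block around the candidate, suspect a retained fragment. Use FISH if the pattern is unclear. Regrow the odd line beside the parent and a mutant, sowing it two weeks earlier so they flower together.

I'd tell the committee that the marker matches the phenotype in all seven lines, with one awaiting confirmation. These deletions remove many genes, so proof will need independent TILLING alleles, a targeted knockout or complementation.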